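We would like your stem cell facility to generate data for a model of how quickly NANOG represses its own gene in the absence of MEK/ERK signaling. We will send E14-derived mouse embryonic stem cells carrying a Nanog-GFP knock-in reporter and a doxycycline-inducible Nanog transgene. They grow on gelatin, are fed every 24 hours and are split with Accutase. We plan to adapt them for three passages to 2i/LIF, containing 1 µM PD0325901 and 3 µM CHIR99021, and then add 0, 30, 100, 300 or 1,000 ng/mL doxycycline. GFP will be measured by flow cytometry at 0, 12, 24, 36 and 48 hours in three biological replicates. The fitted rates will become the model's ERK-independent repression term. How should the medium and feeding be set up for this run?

Would ordinary 2i/LIF with daily feeding do? It would maintain the cells, but the fitted rates will be labeled ERK-independent, so I need ERK to stay suppressed throughout the run.

Could adaptation be incomplete? Three passages should largely settle that. Could serum supply unwanted signals? Serum-free N2B27 removes that source. Will GFP persistence slow the apparent response? Yes, but that belongs in the model as reporter turnover, and no feeding schedule will fix it.

Does adding 1 µM PD0325901 establish that ERK stays off for 24 hours? Here I have no measurement. The inhibitor is potent, but the cells secrete FGF4, and MEK inhibition relieves negative feedback upstream. Some activity might return as the medium ages, or appear briefly when fresh insulin and LIF arrive. Because ERK represses Nanog, this could pass for autorepression while the colonies look perfect.

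Wouldn't the zero-doxycycline wells correct for it? Only partly, since induced NANOG could itself alter FGF signaling. Daily feeding also puts the 12- and 36-hour samples in younger medium than the others, which could distort the fitted curve.

What is the cheapest way around that? Feeding every 12 hours limits accumulation, replenishes the drugs and gives every sample the same medium age. It cannot exclude a feeding pulse, so that needs a direct look.

What will I set up, then? I will use N2B27 with LIF, 1 µM PD0325901 and 3 µM CHIR99021, with separate wells for each time point, seeded to remain subconfluent. All wells get complete, prewarmed changes at minus 12, 0, 12, 24 and 36 hours, with freshly added inhibitors and, from time zero, their doxycycline dose. Each harvest precedes the feed.

My one precaution is a phospho-ERK and total ERK blot of spare zero- and top-dose wells, taken just before and 20 minutes after a feed and at 48 hours, against an inhibitor-washout control. I think sustained suppression is likely, but I would call the term ERK-independent only after seeing that blot.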